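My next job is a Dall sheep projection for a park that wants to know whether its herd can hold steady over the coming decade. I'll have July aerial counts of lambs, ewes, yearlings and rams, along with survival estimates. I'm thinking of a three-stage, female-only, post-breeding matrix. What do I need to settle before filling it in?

I need to know who is in the ewe column. Desert bighorn counts often contain next to no yearlings, likely because both sexes get lumped with ewes. I can't assume that carries over to Dall sheep, so I'll test these records: half of last July's lambs, times believable survival, adjusted for coverage, against this July's yearlings of each sex.

A repeated deficit would make me wary of giving lambs per ewe to adults alone, since hidden yearlings would drag the projection down. I'd instead take R as lambs over ewes plus every yearling, and enter 0.5R for adult females and 0.5 × 2R for yearling females. That second entry is bookkeeping for both yearling sexes. It balances when they are equally represented and my modeled yearling share agrees with the survey's. I'd look through flight photos and shrink the 2 if young males are landing among the rams.

I can't claim this forecasts better, so later population estimates will have to judge it. My rule is to pool and double if yearlings are consistently short, and keep the ordinary ratio for breeders if they aren't.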